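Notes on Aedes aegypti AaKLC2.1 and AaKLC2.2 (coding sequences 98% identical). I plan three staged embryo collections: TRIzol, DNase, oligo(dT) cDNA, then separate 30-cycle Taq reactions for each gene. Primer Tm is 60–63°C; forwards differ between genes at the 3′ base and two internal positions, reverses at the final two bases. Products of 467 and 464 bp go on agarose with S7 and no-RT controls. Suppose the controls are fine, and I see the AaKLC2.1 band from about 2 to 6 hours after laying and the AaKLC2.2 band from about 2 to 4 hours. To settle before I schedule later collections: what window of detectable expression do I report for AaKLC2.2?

Conventional RT-PCR was developed for polyadenylated transcripts distinct enough for a primer pair to identify just one. With 98% identity and products only 3 bp apart, the gel cannot distinguish these genes, so specificity rests on the primers. Neither S7 nor the no-RT control tests that.

Could AaKLC2.1 therefore supply the AaKLC2.2 band? Taq lacks proofreading and extends mismatched 3′ ends poorly. A single terminal mismatch can leak, but here the forward primer has three mismatches, including the terminal base, and the reverse has two at its end. Both must misprime to generate an efficiently amplified product. At stringent annealing temperatures and 30 cycles, that would probably require a sister-transcript excess of several orders of magnitude. The pattern also argues against it, because from 4 to 6 hours AaKLC2.1 is readily detected while the AaKLC2.2 reaction is blank. Leakage confined to an enormous earlier peak is conceivable but unlikely.

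Oligo(dT) priming also assumes adequate poly(A) tails, which can change substantially on maternal messages in early embryos. Bands first appearing at about 2 hours fit new zygotic transcription better, and such transcripts are normally polyadenylated. Tail shortening could contribute to their disappearance, but that affects the explanation more than the observed detection window.

Report AaKLC2.2 as detectable from about 2 to 4 hours after laying by oligo(dT)-primed, 30-cycle RT-PCR, with boundaries as precise as the collection intervals. Schedule later collections within that window, with flanking samples on either side.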